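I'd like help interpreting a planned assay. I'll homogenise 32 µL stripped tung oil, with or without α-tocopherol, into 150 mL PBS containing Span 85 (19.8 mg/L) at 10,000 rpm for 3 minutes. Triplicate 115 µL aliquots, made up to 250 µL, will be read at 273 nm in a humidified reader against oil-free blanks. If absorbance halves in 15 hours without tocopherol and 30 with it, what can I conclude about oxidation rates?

The reading depends on whether absorbance at 273 nm is proportional to the remaining conjugated triene. About 30 mg of oil in 150 mL gives roughly 0.26 mM eleostearate in the well. With an absorption coefficient near 50,000 per molar per centimetre and a 0.7 cm path, that would give an absorbance around 9 if dissolved. Here, however, it is packed into droplets, within which absorbance is roughly 13 per micrometre. The micrometre-sized droplets expected from this homogenisation are therefore nearly opaque, and can lose most of their triene before becoming appreciably more transparent. The signal largely measures their combined shadow and scattering, which oil-free blanks cannot correct.

That makes physical stability decisive. Span 85 has an HLB near 1.8 and stabilises oil-in-water emulsions poorly. For opaque droplets at a fixed oil volume, doubling the diameter roughly halves the signal without any oxidation. Dilution slows collisions, but a 2 µm droplet rises roughly 0.5 mm per hour and a 5 µm droplet roughly 3 mm per hour. They would cross the well in about 13 and 2 hours respectively, then crowd, merge or stick at the meniscus and walls. These changes are as fast as the proposed decay, and also alter the interface where oxidation occurs.

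Oxygen supply is less troubling. Dissolved oxygen, about 0.25 mM, is comparable to the triene and is replenished from the air within hours.

The result would show that tocopherol doubles the optical half-life, which is consistent with antioxidant protection, but would not establish a halved oxidation rate. Droplet changes, optical saturation and any induction period are all mixed into that ratio. To obtain rates, use an oil-in-water emulsifier such as Brij 35, check droplet size over time, and extract whole wells at intervals for dilution and reading in solvent. Lag time and subsequent triene loss can then be compared separately.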